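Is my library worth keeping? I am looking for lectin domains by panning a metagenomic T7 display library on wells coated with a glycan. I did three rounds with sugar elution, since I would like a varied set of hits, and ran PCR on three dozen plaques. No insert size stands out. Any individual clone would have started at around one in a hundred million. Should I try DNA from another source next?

Calling this library empty would mistake an unfinished selection for a negative result. Despite sugar elution and multiple displayed copies, net gain can be merely 10- to 15-fold per round, leaving your binder at a few per 100,000 or less. Stopping now preserves variety that plaque picking cannot reveal.

Each round multiplies a clone's odds by its gain, E, so reaching 10% takes log(0.11/10⁻⁸)/log(E) rounds, which is six or seven. Carry on to eight, saving every lysate. That gain is only a provisional estimate, so measure yours with a known lectin phage diluted into empty vector phage.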